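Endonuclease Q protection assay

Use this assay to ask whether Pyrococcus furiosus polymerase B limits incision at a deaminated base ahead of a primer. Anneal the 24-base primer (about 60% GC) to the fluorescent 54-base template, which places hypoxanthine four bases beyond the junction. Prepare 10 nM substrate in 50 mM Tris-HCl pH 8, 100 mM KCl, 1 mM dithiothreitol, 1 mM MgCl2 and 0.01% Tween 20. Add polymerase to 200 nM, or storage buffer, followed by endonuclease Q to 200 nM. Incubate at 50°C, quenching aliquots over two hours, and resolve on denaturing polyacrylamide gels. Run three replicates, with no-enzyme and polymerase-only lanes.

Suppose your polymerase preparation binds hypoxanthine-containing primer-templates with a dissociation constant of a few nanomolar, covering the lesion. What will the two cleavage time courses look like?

Let's first work out who holds the DNA. We have 200 nM polymerase, 10 nM substrate and a dissociation constant of a few nanomolar, so roughly 98 to 99% of lesions are covered before endonuclease Q arrives. The endonuclease must reach the backbone immediately 5′ of hypoxanthine, which it can do only when the polymerase lets go. Each release gives it a chance, but it must compete with a large pool of polymerase for the free site.

Will we still have a junction at 50°C? A 24-base primer with 60% GC, in 100 mM KCl with magnesium, should melt at roughly 65 to 70°C even at this concentration. We would need to lose about 15 degrees of stability for melting to matter, so some end fraying is all we expect.

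We also have magnesium and no dNTPs, so a proofreading-competent polymerase could trim the primer. That would have to abolish lesion binding to reverse the result, and this polymerase's pocket recognises deaminated bases in single-stranded DNA too. Protection should therefore survive trimming, although an exonuclease-deficient enzyme would keep the junction better defined. The polymerase-only lane will reveal any degradation of the labelled template, but won't show the unlabelled primer.

So we expect two clearly separated curves. With storage buffer, the 54-base band should convert steadily into the specific incision product, approaching a plateau if the endonuclease is sufficiently active at 50°C. With polymerase, cleavage should be much slower, leaving most of the template intact at times when the control is largely cut. Some product will probably creep up over two hours, because binding is reversible while incision is permanent. We can't get the exact fold inhibition from the dissociation constant alone, so we should measure it from the initial rates.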